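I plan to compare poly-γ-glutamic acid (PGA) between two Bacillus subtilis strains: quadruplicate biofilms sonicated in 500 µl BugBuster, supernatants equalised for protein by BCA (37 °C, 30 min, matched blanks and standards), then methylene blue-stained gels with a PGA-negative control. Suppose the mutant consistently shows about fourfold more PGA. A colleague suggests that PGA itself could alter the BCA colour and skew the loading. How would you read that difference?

Let's follow a PGA chain into the assay. After sonication, it is diluted into alkaline copper reagent and sits at 37 °C for half an hour. Colour at that temperature comes largely from cysteine, tyrosine and tryptophan, with some from the peptide backbone. PGA has none of those residues, and its γ-linkages space the amides too widely to bind copper as a normal backbone does. It also survives these conditions essentially intact. We therefore expect little colour, and any extra would make us underload the PGA-rich mutant, shrinking the difference.

Could its carboxylates withhold copper and suppress colour instead? At an illustrative 1 mg/ml, PGA supplies about 8 mM carboxylate, which falls below 1 mM in the reaction. These weak, isolated ligands face roughly 3 mM copper already complexed in the reagent. To invent a fourfold difference, they would have to hide about three quarters of the mutant's protein signal, which is implausible.

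We should read the result as roughly fourfold more PGA per unit of extracted protein in the mutant, within the precision of gel staining. Spiking purified PGA into the parental extract would answer your colleague directly, but the normalisation is sound as planned.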